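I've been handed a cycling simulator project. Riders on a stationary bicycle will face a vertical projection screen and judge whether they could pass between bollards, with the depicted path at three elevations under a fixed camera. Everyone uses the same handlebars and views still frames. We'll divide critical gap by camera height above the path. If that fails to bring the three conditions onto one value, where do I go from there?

Speed is the obvious suspect in a simulator, but still frames have none. I'm more struck that we change something in software and assume that the rider receives the whole change. Where the experienced change is smaller than the programmed one, normalising by the programmed one overcorrects and manufactures a trend.

With displayed doorways, perceived eye level can miss the vanishing point considerably and move up when the floor does. The cause is unknown, so for an outdoor path I can only suspect it. If it carries over, my ratios will climb with elevation, and I might wrongly decide that cyclists make little use of eye height.

The check is to replay each scene after the gap trials, with riding posture unchanged and one fixed gap. Every rider places a horizontal line at eye level ten times per elevation, five from above and five from below. Settings that rise relative to the vanishing point would confirm the drift. Separately, I'll measure from the bollard bases to the mean line and multiply by simulated bollard distance over screen distance. That gives each rider's subjective height in each scene, and I'll report gaps divided by it alongside the original ratios.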